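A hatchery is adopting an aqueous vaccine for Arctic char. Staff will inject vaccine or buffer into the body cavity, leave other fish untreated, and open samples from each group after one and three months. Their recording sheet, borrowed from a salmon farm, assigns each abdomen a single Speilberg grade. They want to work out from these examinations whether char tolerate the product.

Grade pigment and adhesions independently, each as 0 (none), 1 (single), 2 (moderate) or 3 (extensive).

The reasoning starts with inflammation, which can leave adhesions, pigment, fluid or fibrin. Speilberg registers pigment only at grades 5–6, alongside severe adhesions. Pigment occurring alone, as it does in trout given plain bacterin, therefore goes uncounted and needs its own scale.

Neither added scale measures fluid or fibrin. Hence, also record distension and free fluid, and stain sections with martius scarlet blue, which colors fibrin red. Char may respond differently, so check each finding against concurrent controls.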